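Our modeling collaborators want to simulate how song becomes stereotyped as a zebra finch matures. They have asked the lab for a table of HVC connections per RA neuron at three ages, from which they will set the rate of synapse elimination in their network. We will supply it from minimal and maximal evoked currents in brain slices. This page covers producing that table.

1. **Cut on a ramp of about 26°.** Halve the brain, glue each medial face to the slope with the dorsal edge lowest, and take 300 µm sections. Flat parasagittal cuts can sever HVC axons even though both nuclei are similarly lateral, and the model would treat those axons as absent.
2. **Validate the plane before collecting.** The angle has little formal backing. Cut opposite hemispheres flat and tilted, looking for higher maximal currents without a change in single-fiber size. Failing that, recheck the direction and test adjacent angles.
3. **Hold the geometry constant.** Poorer preservation at one age would become a false elimination rate.
4. **Stimulate about 1 mm dorsal to RA.** Use the section richest in RA and incoming fibers. Record at −70 mV with fast inhibition blocked to isolate excitation.
5. **Measure both extremes.** Successes at 25–75% failures estimate one fiber. A response unchanged by tripling the stimulus shows that surviving fibers are fully recruited.
6. **Divide each maximum by that age's mean single-fiber current.** Tell the modelers these counts assume linear summation and are lower bounds, because every slice loses axons.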